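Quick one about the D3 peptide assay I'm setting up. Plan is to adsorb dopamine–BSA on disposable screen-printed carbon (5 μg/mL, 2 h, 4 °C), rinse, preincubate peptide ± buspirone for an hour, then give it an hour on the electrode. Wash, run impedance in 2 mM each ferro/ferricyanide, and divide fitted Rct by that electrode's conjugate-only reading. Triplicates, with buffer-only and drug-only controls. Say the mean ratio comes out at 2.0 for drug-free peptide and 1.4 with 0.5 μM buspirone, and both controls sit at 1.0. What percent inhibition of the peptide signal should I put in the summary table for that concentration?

Let's begin with what Rct measures, which is how hard it is for ferro/ferricyanide to exchange electrons with the carbon. With no peptide retained, we would still get a ratio of 1.0, so the peptide signal is the excess above that. We have 1.0 without drug and 0.4 with it.

Could something else produce the drop? Conjugate washing off or electrode drift would move the buffer control, and buspirone changing the surface directly would move the drug-only control. We would need a shift of about 0.6 to explain the result, and both sit at 1.0, so neither holds up.

The peptide could also stick to BSA or exposed carbon, which would raise Rct without any dopamine recognition. Indiscriminate sticking is unlikely to be cut so much by 0.5 μM drug, though it could contribute to the remaining 0.4. A BSA-only electrode would tell us that if we later want to claim dopamine-specific binding, but it doesn't alter the inhibition of the measured signal.

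We therefore calculate (2.0 − 1.4)/(2.0 − 1.0) and enter 60% inhibition at 0.5 μM buspirone. We should label it as inhibition of the baseline-subtracted Rct response, since Rct need not be linear in the amount bound.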